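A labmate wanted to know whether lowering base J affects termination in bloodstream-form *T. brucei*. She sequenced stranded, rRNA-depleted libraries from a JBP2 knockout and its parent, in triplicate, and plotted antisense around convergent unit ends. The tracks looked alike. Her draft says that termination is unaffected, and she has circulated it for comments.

That conclusion needs poly(A) data. Depleted libraries hold some 10–100 times more background antisense, which probably swamps the local peaks that follow J loss, however deeply she sequences. She should make stranded oligo(dT) libraries from the same RNA, normalize to reads per million mapped reads, and plot knockout-to-parent antisense ratios around termination sites for each preparation. Her existing libraries remain useful because they detect unit-wide increases, like that after H4v loss, which poly(A) selection largely misses. For now, she can claim only that depleted RNA showed no change.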